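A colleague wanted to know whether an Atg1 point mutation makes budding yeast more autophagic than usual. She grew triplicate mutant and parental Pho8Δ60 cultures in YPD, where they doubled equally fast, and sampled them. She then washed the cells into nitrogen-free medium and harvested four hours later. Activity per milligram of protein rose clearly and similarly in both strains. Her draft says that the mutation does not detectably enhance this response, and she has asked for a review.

The natural first move is to subtract each culture's starting activity and compare the increases between strains. That is the right analysis here.

Similar readings can deceive when they come from rapidly dividing cells. Growth spreads activated Pho8Δ60 through new biomass, so a mutant with modest constitutive autophagy may look normal in YPD. A claim about that condition would call for 4–8 hours in 200 mM hydroxyurea to halt division before accepting a negative.

Her cells, however, spent the measurement period without nitrogen. They would barely have divided, and the activated enzyme could accumulate. Adding hydroxyurea would introduce drug stress without solving any problem.

She should plot the increase for each independent culture and report the difference between strains with its confidence interval. As with any enzyme assay, the readings should fall within the linear range. Her conclusion can stand as written, because it concerns the response to four hours of nitrogen starvation and makes no claim about fed cells. I recommend going ahead with the draft.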